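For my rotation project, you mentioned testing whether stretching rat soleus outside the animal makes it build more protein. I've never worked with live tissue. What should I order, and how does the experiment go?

You'll stretch one soleus in warm, oxygenated medium and use the other leg's as the control. I'd measure synthesis with puromycin, which tags new proteins for detection by Western blot.

Order high-glucose DMEM with glutamine, puromycin, anti-puromycin antibody, phospho-Thr389 and total p70 S6 kinase antibodies, insulin, cycloheximide, lysis buffer with protease and phosphatase inhibitors, and 4-0 silk. You'll also need carbogen (95% oxygen, 5% CO2), fine dissection tools, two heated organ baths, a stimulator and a length-controlled force lever, so check what we can borrow. Once animal approval and training are in place, plan on eight rats of 50 to 70 g, plus a few for practice. Larger muscles become oxygen-starved in the center.

1. Warm the medium to 35 to 37 °C and gas it for 30 minutes, checking for pH 7.4. Keep it bubbling throughout.
2. Under anesthesia, tie silk to both tendons and remove each soleus, then euthanize the rat. Keep the muscles wet and handle only the tendons.
3. Mount both at the length giving the strongest twitch, and rest them for 30 minutes.
4. Stretch one intermittently by about 15% for 90 minutes, leaving its partner at the starting length. Alternate legs and baths between rats.
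5. Add 1 µM puromycin to both baths for the final 30 minutes.
6. Rinse in cold saline, blot, trim off the tendons and freeze in liquid nitrogen.
7. Run pairs on the same gel and normalize whole-lane puromycin signal to total protein. Increased S6 kinase phosphorylation shows that the muscle sensed the stretch.

Before the real series, check that 100 nM insulin raises labeling and 100 µg/mL cycloheximide nearly abolishes it. Use DMEM even if a borrowed rig normally runs on Krebs buffer, which in mouse extensor digitorum longus can leave synthesis flat while stretch signaling rises. Rat soleus may differ, so confirm in a few pairs that stretch raises labeling itself. If stretch changes only signaling, label one to two hours afterward. Labeled phenylalanine is the better method if you need absolute rates.

Spend your first week on dissection, because nicked or tugged muscles are the usual beginner's problem. Rising resting tension or fading twitches mean a preparation is failing.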